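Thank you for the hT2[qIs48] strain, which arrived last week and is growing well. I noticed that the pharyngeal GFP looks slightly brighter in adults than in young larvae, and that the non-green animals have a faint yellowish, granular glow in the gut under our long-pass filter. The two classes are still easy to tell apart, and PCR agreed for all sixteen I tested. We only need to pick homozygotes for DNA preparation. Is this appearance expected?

Yes, both observations are expected. The qIs48 insertion includes a myo-2 GFP reporter, and the larger adult pharynx usually looks brighter than a young larva's. The yellowish granules are normal gut autofluorescence, which a long-pass filter lets through and which tends to increase with age. With PCR agreeing for all sixteen, you can go ahead and pick.

For the DNA preparation:

1. Pick L4s or young adults with no GFP in the pharynx from a well-fed plate, ignoring the gut.

2. Collect them on a fresh plate and look again for green carriers, especially small larvae brought along on the pick.

3. For PCR, put one to ten worms in about 10 µl of lysis buffer with proteinase K, freeze, then incubate at 60°C for an hour and 95°C for 15 minutes. For a larger preparation, wash the picked animals three times in M9 to reduce bacterial DNA and freeze the pellet.

Homozygotes will be a minority because hT2 heterozygotes produce many dead aneuploid embryos, so set up several plates if you need large numbers. Keep the stock going by picking green animals and checking that they still give non-green progeny.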